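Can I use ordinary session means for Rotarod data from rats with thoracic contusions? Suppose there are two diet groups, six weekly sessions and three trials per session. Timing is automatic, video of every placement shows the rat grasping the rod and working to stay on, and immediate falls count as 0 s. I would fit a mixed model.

**Best answer:** Zeros deserve scrutiny whenever a score requires more than the capacity of interest, because failing the extra requirement mimics lacking the capacity. Screening T cells by multiplication, for instance, misses some that kill tumours without measurably dividing.

On the Rotarod the extra requirement is effort. Injured rats can decline to grip despite training, and scoring them as unable inflates variance and shrinks group differences. But that needs trials without an attempt, and your video shows an attempt at every placement.

Your zeros therefore represent inability, and belong in the data. Average all three trials, zeros included, and fit your model with diet, week and their interaction, treating rat as a random effect.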